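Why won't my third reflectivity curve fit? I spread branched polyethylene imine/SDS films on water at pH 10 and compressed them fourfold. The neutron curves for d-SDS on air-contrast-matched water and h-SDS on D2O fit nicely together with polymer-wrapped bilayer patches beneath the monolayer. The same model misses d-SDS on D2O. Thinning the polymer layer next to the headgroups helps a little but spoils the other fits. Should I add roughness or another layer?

Before doing either, let the third film have its own patch coverage, including none. In this system, coverage can be roughly two fifths in your first two contrasts yet undetectable with d-SDS on D2O. Their agreement does not tell you what the third film contains. Deuteration may shift the assembly, although the mechanism is unproven.

1. Restore your original bound-polymer layer. Simulate the troublesome curve with both the bilayer and its underlying polymer removed. Then scan all three contrasts from zero to above your fitted coverage.

2. Check visibility using ρ = Σφᵢρᵢ, which weights each component's scattering length density by its volume fraction. Correct for proton exchange. A 40% d-SDS bilayer differs from D2O by only about 0.15 × 10⁻⁶ Å⁻², while a 60% polymer layer differs by about 2.5 × 10⁻⁶ Å⁻². Your misfit therefore probably comes from the polymer that the model puts under the patches.

3. Keep chains, headgroups and bound polymer common to all curves, with one headgroup per chain.

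4. Keep the extended layers' thicknesses common too, but free their volume fractions by contrast, with lower bounds of zero. Compare the result with your fully shared fit, and separate only those contrasts that clearly benefit. Your first two may well stay tied.

5. Compute the total SDS excess, Γ = Σφd/(N_A V), from each layer's SDS fraction φ and thickness d, Avogadro's number N_A and the molecular volume V. Compare it with the air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. A value above about 4.2 μmol/m² supports extended structures, but only for d-SDS on that water.

If you get zero, write "no extended structures resolved". The bilayer itself is nearly invisible there, and an atypical film or misassigned polymer could contribute. You can investigate those possibilities with fresh films and ellipsometry on all three compositions.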